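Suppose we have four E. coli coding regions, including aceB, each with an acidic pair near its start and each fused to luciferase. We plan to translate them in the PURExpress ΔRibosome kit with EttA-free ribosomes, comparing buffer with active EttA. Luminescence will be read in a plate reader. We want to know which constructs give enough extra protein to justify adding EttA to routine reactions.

A comparison of buffer and active EttA can mislead when it is used to locate a site by toeprinting. A toeprint requires a ribosome to be in place when reverse transcriptase arrives, and on aceB neither treatment produces a band at the motif. Mapping that site takes ATPase-deficient EttA-EQ2 and a neutralised template.

Here, however, the signal comes from finished luciferase. Each active molecule contributes light whether or not its ribosome ever left a toeprint. Within the detector's linear range, the reading is L = kP + B, where P is the amount of active product, k is the light per unit of product and B is background.

For one construct under matched assay conditions, k is the same in both treatments. Subtracting background and dividing therefore cancels it:

R = (L with EttA − B) / (L with buffer − B).

R is the fold change in yield, which is the quantity we want. The procedure follows directly.

1. Prepare a master mix for each construct, giving 1 µM mRNA and 2 µM EttA-free ribosomes.
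2. Divide it between 5 µM active EttA and an equal volume of its storage buffer.
3. Include reactions without mRNA to measure B.
4. Incubate all reactions at 37 °C for the same time, long enough to give signal well above background.
5. Add substrate and read the plate, using a dilution series to confirm linearity.
6. Repeat with independently assembled reactions, and calculate R and its uncertainty for each construct.

Nothing in this calculation depends on seeing where a ribosome stands, so an EQ2 reaction would add nothing to the decision. Run the two treatments as planned, and supplement the constructs whose R is reproducibly far enough above one to repay the cost of the factor.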